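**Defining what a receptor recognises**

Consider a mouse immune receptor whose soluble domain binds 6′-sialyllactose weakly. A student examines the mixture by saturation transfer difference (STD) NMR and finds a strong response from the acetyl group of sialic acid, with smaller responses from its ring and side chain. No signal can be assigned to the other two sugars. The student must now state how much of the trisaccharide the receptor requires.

Most people would begin by crossing out the silent residues. However, hydroxyl hydrogen bonds are not directly visible in D2O, and the protons nearest a contact may lie in a crowded region. A required neighbour can form around a third of the interface while even its linkage proton shows nothing. How frequently this occurs is unknown.

Test the requirement by changing the ligand. Prepare matched samples of the parent, 3′-sialyllactose and 2-O-methyl-α-Neu5Ac, using 25–50 µM protein and 1–2 mM sugar. Saturate for 2 s at 285–288 K. From the off- and on-resonance intensities, calculate STD = (Ioff − Ion)/Ioff, marking overlapped protons as undetermined.

- When all three bind, sialic acid suffices, although affinities may differ.
- When only the parent binds, galactose and its linkage probably matter.
- When only the isomer fails, suspect a steric clash.
- When only the glycoside fails, suspect extra contacts that tolerate either linkage.

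State the tested concentration with every negative result, and confirm the interpretation by competition, affinity measurements or a structure of the complex.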